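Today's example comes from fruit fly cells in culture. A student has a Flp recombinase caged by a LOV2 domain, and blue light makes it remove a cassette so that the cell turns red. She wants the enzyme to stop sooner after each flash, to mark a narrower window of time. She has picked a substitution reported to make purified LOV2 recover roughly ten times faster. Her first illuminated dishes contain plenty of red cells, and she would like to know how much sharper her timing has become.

Those red cells cannot tell her, because they may have recombined before the lamp came on. Her starting expectation should be that the mutation has raised dark activity. Substitutions that speed or slow recovery often damage the switch, perhaps because the same residues stabilize the dark fold. Excision is permanent, so even a weak leak accumulates throughout growth.

She should build several candidates and grow each beside the parent, lit and unlit, at one temperature for equal times. She then reports the dark fraction separately and calculates induction as (light − dark)/(ceiling − dark), measuring the ceiling with saturating light. Leaky or unresponsive candidates go no further.

For survivors, she varies the pulse period, using 10 and 60 seconds, with light on for 10–50% of the time. A faster switch lags the parent across long gaps and catches up across short ones, whereas a weakened enzyme stays behind. Tenfold in the purified domain might become only twofold here.

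The evidence comes mainly from one fusion, and other labs' results are mixed, so check this in whatever construct you build.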